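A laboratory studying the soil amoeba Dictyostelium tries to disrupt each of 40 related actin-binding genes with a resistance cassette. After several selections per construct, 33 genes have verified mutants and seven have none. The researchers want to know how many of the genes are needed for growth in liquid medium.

A gene can reach the list of missing mutants by two routes. Let a fraction p be essential, and assume these always fail. Of the remaining 1 − p, a fraction f fail because of the construct or locus. Repetition removes chance failures but leaves this persistent fraction.

The total failing is thus p + (1 − p)f, and the essential share is:

P(essential | failure) = p / [p + (1 − p)f].

For illustration, set f to 0.15. The share is about 80% when p is 0.4, but about 25% when p is 0.05, as it might be in a redundant family. Even at p = 0, six of 40 genes would be expected to fail. Seven missing mutants therefore cannot establish seven essential genes.

It follows that each should be reported as undetermined. Estimate the real f using known dispensable targets, since rates need not transfer between systems. Then settle individual genes through verified earlier knockouts or conditional inactivation. Count a gene as essential in this medium only when its confirmed loss stops proliferation while matched controls grow.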